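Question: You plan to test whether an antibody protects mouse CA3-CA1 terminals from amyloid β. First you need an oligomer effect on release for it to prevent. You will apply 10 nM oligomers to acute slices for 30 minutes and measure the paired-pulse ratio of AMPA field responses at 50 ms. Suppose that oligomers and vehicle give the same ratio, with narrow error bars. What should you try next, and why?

Model answer: The assay uses one part of the tissue as a gauge for another, and exposes both to the challenge. When a gauge is disturbed along with the quantity it tracks, its reading can stay put despite a real change. Precision offers no protection against such a bias.

Here, release is the quantity and AMPA receptors are the gauge. More release should reduce the ratio, whereas receptors desensitized before stimulation may raise it. One could thus discard a usable challenge and never test the antibody. The masking account is unreplicated, however, and laboratories dispute whether desensitization normally lowers the ratio, so it must be checked in this preparation.

The unchanged ratio does not show that release is unchanged. Stay at 10 nM and measure release independently of receptors, by FM1-43 unloading or pHluorin imaging. Escalating to 400 nM could reverse the effect under study, since low doses can enhance release and high ones depress it.

As a supporting test, record pairs at 25 and 50 ms with 100 µM cyclothiazide in both groups to prevent desensitization. Match solvent and exposure time, and measure the drug's own action against time-matched slices without it. If imaging reveals an oligomer effect, use imaging as the endpoint for the antibody.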